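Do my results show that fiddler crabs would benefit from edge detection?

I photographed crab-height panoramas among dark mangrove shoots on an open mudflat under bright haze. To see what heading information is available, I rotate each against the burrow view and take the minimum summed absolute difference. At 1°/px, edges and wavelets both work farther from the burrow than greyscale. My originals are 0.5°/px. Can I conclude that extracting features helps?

You can't yet, because both encodings also turn that uniform bright sky into zeros. Greyscale keeps it, and the large differences between haze and shoots probably pull the match towards close silhouettes, which move most as you leave the burrow.

Give pixels the same advantage. Pick a sky threshold from your histogram and inspect the mask, making sure it leaves glinting mud alone. Set sky to zero in the burrow view and every test view, preserving the other values. Zero isn't an optimised choice, so verify that it lowers contrast with the terrain.

Now find, for both pixel versions and both encodings, the sideways distance at which 10% of locations are wrong by more than 22.5°. Your ranking may reverse, with adjusted pixels equalling edges and overtaking wavelets. Features deserve credit only where they beat that version.

Repeat at 0.5, 2 and 4°/px. Wavelets are likeliest to win on your originals, where fine detail from distant vegetation hasn't been blurred away. These expectations rest on limited simulation evidence, so measure the order for your mudflat.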